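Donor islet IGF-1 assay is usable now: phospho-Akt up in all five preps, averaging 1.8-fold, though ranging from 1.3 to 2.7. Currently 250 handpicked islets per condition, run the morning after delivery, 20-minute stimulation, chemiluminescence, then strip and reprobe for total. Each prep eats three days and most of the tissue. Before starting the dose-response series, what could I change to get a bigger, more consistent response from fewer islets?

My best bet is to lower basal phospho-Akt, since serum, shipping stress and the islets' own insulin can all compress the response. Your blots may already tell you: if the weakest responders have the highest untreated phospho-to-total ratios when run on one gel, the baseline is the problem.

I'd make these changes, in order of likely benefit:

1. Quiet the islets before stimulating. If you don't already, wash and incubate for two hours without serum or insulin supplements, in 2.8 mM glucose with 0.1% BSA. Use a generous volume and refresh it just before adding IGF-1. If basal stays high, try 250 µM diazoxide to suppress secretion.
2. Allow about 48 hours of recovery at 5.5 mM glucose, and keep that interval constant. The morning after delivery, preps may still differ in shipping stress.
3. Try 5 and 10 minutes against your 20, which may be past the peak. Use 100 nM IGF-1 from single-use aliquots to define the maximum.
4. Drop to 50 to 75 islets per condition, choosing similar sizes around 100 to 150 µm. Wash quickly in cold PBS, remove all the liquid, and lyse in 20 to 25 µL with phosphatase inhibitors so that you can load nearly everything.
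5. Stop stripping, which removes protein unevenly. Two-color fluorescence with rabbit phospho-Akt and mouse total Akt antibodies reads both in one lane and saves a day. If it is too faint, keep chemiluminescence and split the lysate between parallel gels.

On the next prep, compare your current protocol with the rested, starved version at 10 and 20 minutes, each with and without IGF-1. Duplicates of 60 islets need under 1,000 in total, and a dilution series of one stimulated lysate will show how low you can go.

If some preps stay weak despite a low baseline, chronic mTOR/S6K1 feedback may be blunting the response. This doesn't hold in every lab, so check by giving IGF-1 for 90 minutes in serum-containing medium with and without 10 to 50 µM MSDC-0160, which damps mTOR, alongside vehicle and drug alone. Adopt it only if needed, since your curves would then describe sensitized islets.

Some donor spread will remain, so include basal and maximal controls every time and express each curve as a percentage of that donor's range. If blotting is still the bottleneck, move to HTRF or a capillary immunoassay, which can often manage with a few dozen islets.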